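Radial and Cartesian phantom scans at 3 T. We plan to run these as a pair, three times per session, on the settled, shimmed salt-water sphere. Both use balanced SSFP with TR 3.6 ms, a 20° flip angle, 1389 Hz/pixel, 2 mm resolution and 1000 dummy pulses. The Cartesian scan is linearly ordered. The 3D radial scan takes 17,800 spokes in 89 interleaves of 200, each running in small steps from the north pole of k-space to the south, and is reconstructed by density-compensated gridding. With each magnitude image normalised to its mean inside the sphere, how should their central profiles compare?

I'll begin with what the phantom does besides supplying signal. Water's high permittivity shortens the RF wavelength at 3 T and brightens the centre, while salt adds conductivity, loading the coil and reshaping that pattern. The shell and filling port perturb the field locally. All of this is common to both scans. Settling removes swirling, heating at 20° should be slight, and shimming keeps the interior well clear of the bands at about ±139 Hz.

Undoped water also relaxes slowly, so 3.6 seconds of dummy pulses may leave a transient. However, linear ordering reaches the k-space centre later, and the transient touches only a small part of the 64-second radial scan.

The gradients also induce eddy currents, and water's long T2 lets it remember irregular phase kicks. That would matter with large, frequent direction changes, but these spokes move in small steps, so the phase varies smoothly. Any jump back to the north pole comes only once per 200 spokes. Eddy currents and delays can also add direction-dependent phase to the readout itself, which could skew the profile if the spokes pointed into just one hemisphere. Running pole to pole supplies nearly opposed readouts, so that error largely cancels in gridding.

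I therefore expect the normalised central profiles to overlie closely, roughly within a few percent across the interior. Both will probably show the same central RF dome, with small differences in edge sharpness, ringing and faint radial streaking.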